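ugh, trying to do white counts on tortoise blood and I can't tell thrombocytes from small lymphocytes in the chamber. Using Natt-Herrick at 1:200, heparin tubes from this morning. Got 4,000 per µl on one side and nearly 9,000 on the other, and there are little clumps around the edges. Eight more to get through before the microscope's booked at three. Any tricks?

Those clumps are probably thrombocytes aggregating in heparin and trapping white cells, so don't trust either count. With your deadline, I'd stop separating the two cell types in the chamber and do that on smears.

1. Make two smears from every tube now. Once dried, they can be stained and read later.

2. Invert each tube gently about ten times, check for clots, and make a fresh dilution. Stagger these so each stains for about five minutes.

3. Remix, fill each side in one smooth go, and settle for five minutes in a damp dish.

4. At 400×, count leukocytes and thrombocytes together in all nine large squares. At 1:200, the average per side multiplied by 222 gives the combined count per µl. Aim for sides within about 15%.

5. On the smear, tally both and multiply the combined count by the leukocyte fraction. Thrombocytes have dense nuclei and nearly colourless cytoplasm, while lymphocytes have a thin blue rim.

If a reload still clumps, move on, since mixing won't undo it. Report a smear estimate flagged for clumping, using the mean leukocytes across ten 40× objective fields multiplied by roughly 1,500 to 2,000. Next time, smear and dilute straight after collection.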